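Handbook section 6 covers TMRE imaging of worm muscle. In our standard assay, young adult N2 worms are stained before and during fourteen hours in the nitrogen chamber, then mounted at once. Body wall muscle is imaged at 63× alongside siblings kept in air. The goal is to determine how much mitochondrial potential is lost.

1. Mask mitochondria generously in background-subtracted slices, because dim ones matter.
2. Detect compact, locally bright puncta with identical settings across groups. After hypoxia, TMRE also stains protein aggregates, even in N2.
3. Enlarge the puncta by one resolution width and exclude them, because averaging them in can conceal depolarization.
4. Normalize each worm's remaining median to same-day air controls. Medians tolerate missed spots.
5. Record puncta counts and excluded area separately, since they may not reflect potential.
6. Repeat without exclusion, because the size of the bias is unmeasured.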